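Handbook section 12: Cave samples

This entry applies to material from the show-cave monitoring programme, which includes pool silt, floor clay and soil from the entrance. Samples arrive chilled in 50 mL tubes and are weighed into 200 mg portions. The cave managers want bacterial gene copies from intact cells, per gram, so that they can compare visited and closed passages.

1. Spike replicates of each material with known amounts of gram-positive and gram-negative cells, since free DNA cannot test lysis.
2. Wash, settle solids at 500×g, and pellet the supernatant's cells at 10,000×g. Even routine loads of solids can waste more DNA during bead-beating than their attached cells provide.
3. Lyse pellets with and without their solids in identical buffers, because returning solids can benefit soil yet nearly erase recovery from sediment.
4. Count the spikes by digital PCR, and exclude solids wherever they reduce recovery. Laboratories report mixed outcomes, so test every new material.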